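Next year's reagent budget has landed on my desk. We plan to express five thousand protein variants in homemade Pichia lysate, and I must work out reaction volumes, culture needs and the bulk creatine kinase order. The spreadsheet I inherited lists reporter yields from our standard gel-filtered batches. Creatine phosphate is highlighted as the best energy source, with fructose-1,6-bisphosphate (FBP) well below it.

Ordinarily I would cost the highlighted winner, but that ranking may come from the column, which probably removes small molecules needed to metabolise FBP. Unfiltered Pichia lysate can make about twice as much protein on FBP as on creatine phosphate. That could shrink our volumes and eliminate both kinase and columns.

The evidence is too slight to budget on, so I will hold the order, make fresh lysate, desalt only part, and test both fuels in each part with one reporter. Buying NAD and phosphate is no dependable shortcut, and NAD can hurt crude reactions. Then I will cost the best pairing.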